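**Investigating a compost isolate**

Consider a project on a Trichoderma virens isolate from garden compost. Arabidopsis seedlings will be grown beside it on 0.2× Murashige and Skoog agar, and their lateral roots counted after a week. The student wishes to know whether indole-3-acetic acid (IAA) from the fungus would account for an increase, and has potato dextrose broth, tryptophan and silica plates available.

A broth test alone can mislead. Certain root-branching strains yield IAA in potato dextrose with tryptophan but none detectable in the liquid seedling medium, even when it is supplemented. Culture the isolate in both, with and without 10 mM tryptophan, and include IAA-spiked seedling medium as a recovery control. Judge chromatographed extracts by spot position, colour and tryptophan dependence, then test their activity on auxin reporter seedlings. Set aside any explanation resting solely on the broth, and measure IAA in the co-culture by mass spectrometry before crediting or dismissing it.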